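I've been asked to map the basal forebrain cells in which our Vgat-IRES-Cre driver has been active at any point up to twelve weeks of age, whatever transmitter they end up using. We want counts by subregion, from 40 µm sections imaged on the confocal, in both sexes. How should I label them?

Breeding to a reporter is the obvious route, and it leaves a lasting mark even after fleeting expression. That misleads whenever the mark is taken for adult identity. A Vgat cross can light up most cholinergic neurons here, although ChAT crosses usually rival virus for specificity. Labs' results vary, so anyone assigning identity should check with ChAT staining. To patch GABAergic cells, I'd inject 30 nl of Cre-dependent AAV into adults and wait four weeks.

But my question is about history. A cholinergic neuron that once made Cre belongs in my count, and adult virus could miss it. I'll set up the ordinary reporter cross, perfuse at twelve weeks and count every labeled cell.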